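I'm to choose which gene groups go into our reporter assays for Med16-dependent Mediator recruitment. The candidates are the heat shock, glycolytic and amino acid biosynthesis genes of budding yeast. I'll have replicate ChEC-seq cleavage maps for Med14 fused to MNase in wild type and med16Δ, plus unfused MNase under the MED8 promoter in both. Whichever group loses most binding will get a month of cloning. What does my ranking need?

It needs a denominator I can trust. Deleting Med16 raises this very control's signal in budding yeast, so ranking by fusion/control could send us cloning promoters whose background simply went up.

I'll first compare the controls, in counts per million, over my scoring windows, and request a western of Med14-MNase in both genotypes. If both are steady, ordinary division will do. If the fusion's level moves, I'll propose trying rapid Med16 depletion, with both checks repeated, before we clone.

If only the control moves beyond replicate scatter, I'll add log2(U/T) within each library. U sums the 500 bp before the transcription start, and T sums the 500 bp centered on the transcription end. Med14 must avoid gene ends, and the deletion mustn't selectively change their accessibility. Both controls must score low and alike, with the wild-type fusion well above them. Each group then gets a Wilcoxon rank-sum test between genotypes.

That score has no demonstrated edge over division, so neither gets to overrule the other. Disputed groups go to chromatin immunoprecipitation, and we'll clone from groups that fall by both.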